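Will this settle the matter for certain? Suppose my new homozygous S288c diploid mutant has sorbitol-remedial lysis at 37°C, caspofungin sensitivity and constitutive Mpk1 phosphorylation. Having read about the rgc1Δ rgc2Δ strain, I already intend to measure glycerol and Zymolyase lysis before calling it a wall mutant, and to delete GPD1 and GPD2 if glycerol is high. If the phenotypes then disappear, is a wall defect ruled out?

No, rescue alone would not rule it out, though your plan is the right one. In homozygous rgc1Δ rgc2Δ diploids the test works: the cells accumulate glycerol, and stopping its production relieves lysis, drug sensitivity and Mpk1 activation. But removing glycerol might also help a cell whose wall really is defective, so you need one more strain.

1. Harvest unstressed log-phase cells from YPD and determine intracellular glycerol relative to A600. Include wild type and fps1Δ. If fps1Δ does not read high, fix the assay before going on. If it does and your mutant is normal, turn to wall or signaling defects.

2. Grow cells at 30°C, wash them and adjust to an A600 of about 0.7 in water. Add Zymolyase 20T to 150 µg/ml and record the decline, with wild type and enzyme-free samples alongside. Slow lysis would match the rgc mutant, but it tells you only how digestible the wall is.

3. If glycerol is up several-fold, delete both copies of both GPD1 and GPD2. Removing just one of the genes leaves the rgc mutant lysing, so a shortcut could give you a false negative.

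4. Introduce the same deletions into a known wall mutant. This is the control that makes rescue interpretable.

5. Score lysis at 37°C, growth on 5 ng/ml caspofungin and phospho-Mpk1 in both mutants, with and without the deletions. If both are rescued, suppression has not distinguished the causes.

6. To connect high glycerol to Fps1, ask whether your mutation worsens the fps1Δ growth defect near 34.5°C, whether labeled glycerol stays inside after hypo-osmotic shock, and whether the cells tolerate 10 mM arsenite, which enters by that channel. The rgc mutant adds no defect, retains the label and resists arsenite.

If glycerol is high and only your mutant is rescued, adopt retained glycerol as the explanation and move on to transport.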